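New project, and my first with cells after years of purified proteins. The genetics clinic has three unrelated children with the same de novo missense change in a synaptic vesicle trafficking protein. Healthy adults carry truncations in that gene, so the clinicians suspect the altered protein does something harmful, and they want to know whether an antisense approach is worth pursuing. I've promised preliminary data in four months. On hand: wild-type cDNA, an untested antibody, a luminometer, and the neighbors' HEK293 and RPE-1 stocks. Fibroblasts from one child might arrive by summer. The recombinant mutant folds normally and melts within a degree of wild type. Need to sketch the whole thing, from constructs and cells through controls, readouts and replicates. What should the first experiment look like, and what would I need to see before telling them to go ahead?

Start with a dose response comparing mutant and wild type in HEK293, asking whether the mutant does harm at equal protein levels. Healthy truncation carriers and normal folding fit either a toxic gain of function or a dominant negative, and antisense could address both.

Make untagged wild type and mutant in one vector, plus versions with a small tag away from any membrane anchor. Validate the antibody on transfected versus empty vector lysates, using the tag as confirmation. Seed about 10,000 cells per well in white 96-well plates and next day transfect 3, 10, 30 or 100 ng, topped up to 100 ng with empty vector. Include empty vector, GFP to check efficiency, a truncation found in healthy adults, and staurosporine as a killing control. Read ATP luminescence at 48 and 72 hours, with triplicate wells on three separate days, counting each day as one replicate. Blot parallel wells and plot viability against protein level, since excess wild type can disrupt trafficking too.

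Check HEK293 expression data for a paralog doing the same job, which might make added wild type toxic and hide the difference. If one is abundant, also run vector, wild type and mutant a day after control or paralog siRNA. Confirm that knockdown works and leaves vector cells healthy, and normalize to vector with the same siRNA. Toxicity persisting only with the mutant supports a gain of function.

Alongside, cotransfect a secreted Gaussia luciferase and measure the ratio of medium to lysate signal, which can catch trafficking defects without death. Then titrate wild type against fixed mutant, where rescue suggests a dominant negative. Allow one month for constructs and learning culture from your neighbors, two for experiments, and one for confirmation. Test for mycoplasma and freeze stocks first. RPE-1 is better for imaging but harder to transfect.

A negative result wouldn't rule out antisense, because these cells lack synapses, so line up a collaborator with neurons now. The fibroblasts will help directly only if they express the gene, but could be reprogrammed.

I'd recommend exploratory antisense work if a reproducible, mutant-specific defect appears at modest expression with wild type present and reverses on knockdown of the mutant, for which siRNA will do. Before therapeutic development, I'd want rescue in patient-derived or knock-in neurons while preserving roughly one allele's worth of wild type, which probably means allele-selective targeting.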